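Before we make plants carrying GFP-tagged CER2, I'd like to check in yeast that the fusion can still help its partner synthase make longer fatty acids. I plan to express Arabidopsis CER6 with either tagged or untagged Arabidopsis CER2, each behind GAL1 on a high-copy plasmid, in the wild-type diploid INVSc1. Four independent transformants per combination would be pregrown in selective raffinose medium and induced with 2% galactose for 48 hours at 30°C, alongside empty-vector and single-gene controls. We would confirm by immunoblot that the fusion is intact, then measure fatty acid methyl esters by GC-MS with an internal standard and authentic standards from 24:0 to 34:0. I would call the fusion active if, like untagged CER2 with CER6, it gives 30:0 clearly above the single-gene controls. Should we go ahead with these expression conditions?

CER6 supplies only the condensing step of elongation, so the test relies on yeast providing both the substrate and the rest of the cycle. It should do both. Wild-type yeast makes acyl chains up to 26 carbons for its sphingolipids, and its two reductases and dehydratase can work with plant condensing enzymes. Keeping the native elongases is useful here, because they feed CER6 the long precursors it needs.

Background would matter if you were scoring 26:0, but yeast makes very little 30:0. CER6 alone should extend chains mainly to 28:0, with CER2 enabling the next step, and any 30:0 that CER6 makes unaided will show in your single-gene control. Authentic standards and mass spectra make a misidentified peak unlikely, while the internal standard accounts for recovery.

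The induction conditions also fit. INVSc1 grows on galactose, raffinose avoids carrying over glucose repression, and 48 hours gives the products time to accumulate. Although 30°C is warmer than Arabidopsis usually grows, the untagged pair will show whether the plant proteins work at that temperature, so a general failure would not be blamed on GFP. Plasmid copy number will vary, but four independent transformants should be enough for a product that rises from near background.

The most plausible false positive is cleavage of the tag, releasing active CER2, and your immunoblot addresses that. Strong expression could also conceal a partial loss of activity. That would matter if you were claiming that the two proteins are equally efficient, but you are asking whether the fusion can still work with CER6, and your criterion matches that question.

I am fairly confident that the untagged pair will give a clear 30:0 signal against which to judge the fusion. Go ahead with the conditions as written.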